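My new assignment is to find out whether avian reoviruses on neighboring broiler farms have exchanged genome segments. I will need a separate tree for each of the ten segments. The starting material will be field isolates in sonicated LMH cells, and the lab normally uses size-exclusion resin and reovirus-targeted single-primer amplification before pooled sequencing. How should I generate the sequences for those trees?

A hurried analysis could miss a segment exchange because the telling segment barely assembled. Filling its gaps from a reference could even suggest an exchange that never happened. Thin coverage is a real danger here, since chicken nucleic acid persists through the resin and can leave me a few percent viral reads. A good vaccine control wouldn't rule that out.

My trees therefore depend on depleting host rRNA before reverse transcription. I'll hybridize each extract with DNA probes for chicken ribosomal and mitochondrial RNA, give it 30 minutes with RNase H and 30 with DNase I at 37 °C, and finish with 2.2X beads. I won't shorten this, as the DNase and cleanup may share the credit. It usually makes these libraries mostly viral and complete genomes more consistent.

A pilot of the farm isolates will set my pool size, with 200× mean depth as a first try for 30× per segment. Depth doesn't prove completeness, so I'll remove host reads and assemble de novo. Only isolates with all ten segments, totaling roughly 23.5 kb, will enter the trees.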